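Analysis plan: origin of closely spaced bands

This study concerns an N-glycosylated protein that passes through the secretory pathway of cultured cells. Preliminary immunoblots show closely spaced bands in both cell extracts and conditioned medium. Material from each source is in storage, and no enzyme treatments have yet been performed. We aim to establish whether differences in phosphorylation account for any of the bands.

We will test phosphatase on deglycosylated protein before rejecting phosphorylation as an explanation. Individual digests are insufficient even with a successful activity control, because some pairs merge only when both modifications are removed. Support for this effect is sparse and its mechanism uncertain, so we will assess it directly.

Material from each source will be denatured, supplemented with nonionic detergent to counter SDS, and assigned to four matched treatments: mock, PNGase F, phosphatase, or both in that order. All will contain protease inhibitors and the required cofactors, without phosphatase inhibitors.

The primary outcome will be each pair's separation after both enzymes relative to PNGase F alone, measured on the same gel. Merging with PNGase F alone will be attributed to N-glycans. Merging that requires phosphatase will indicate probable phosphorylation, provided that signal is approximately conserved and an inactivated-enzyme control retains the pair.

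Pairs surviving complete combined digestion will be investigated for cleavage, O-glycosylation and alternative initiation. We will not describe them as unphosphorylated, since phosphate can resist digestion or leave mobility unchanged.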